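When one bacterium makes two kinds of protein compartment, a standard purification can recover one and miss the other, even if they are similar in size and share shell proteins. This happens in Salmonella Typhimurium LT2 engineered to make α-carboxysomes alongside its native propanediol utilisation (Pdu) compartments. The carboxysome procedure yields activity from the carboxysome enzyme, Rubisco, with none detectable from the Pdu enzyme, diol dehydratase. The Pdu procedure yields the reverse. Yet both preparations contain intact polyhedra averaging roughly 120–130 nm across, and both contain carboxysome shell proteins. A single preparation can therefore look complete while leading you to conclude, wrongly, that the other enzyme is not encapsulated.

The likely explanation is that the enzymes occupy largely separate particles and each procedure selects one population, for unknown reasons. Alternatively, each procedure may damage the other compartment. Either way, running both is a workable way to recover both activities.

1. Keep each standard protocol unchanged, since it isn't established that a shared lysis or blended protocol recovers both populations. Splitting one culture before lysis is a sensible precaution to match the starting material.

2. Take one batch of cells through the carboxysome procedure. Working conditions include sonication in Tris, EDTA, magnesium and bicarbonate buffer with 10% CelLytic B, clarification at 12,000 × g and pelleting at 47,000 × g. Spin the resuspended pellet through 10–50% sucrose at 105,000 × g for 30 minutes and collect the 40% fraction.

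3. Take the other batch through the Pdu procedure. Working conditions include 50 minutes of room-temperature lysis in Tris, KCl, magnesium and propanediol buffer mixed 2:3 with B-PER II, with lysozyme and DNase I. Clarify at 12,000 × g, pellet at 20,000 × g for 20 minutes, then wash, resuspend and clarify again.

4. Assay both enzymes in both preparations at equal protein. Activity found mainly in the other preparation shows what your usual protocol under-reports.

Do not read the two preparations as a complete or perfectly separated inventory. Some Pdu protein carries through the carboxysome procedure even from cells without carboxysomes. The two enzymes also occasionally colocalise in cells, so particles holding both may exist, although neither procedure detectably recovers them. Whether the same selectivity applies to other hosts or compartment pairs isn't established.

One matching protocol is fine when you only want that compartment's activity. When you want to know what co-expressing cells encapsulate, run both by default, and never call an enzyme unencapsulated because the other compartment's procedure failed to recover it.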